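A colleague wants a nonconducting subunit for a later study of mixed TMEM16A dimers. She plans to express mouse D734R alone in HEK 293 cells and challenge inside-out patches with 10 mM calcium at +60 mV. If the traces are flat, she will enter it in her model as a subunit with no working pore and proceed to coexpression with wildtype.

This plan would build a false assumption into the model. D734R has a working pore that 10 mM calcium fails to open. Millimolar cadmium opens it strongly, even though wildtype needs around a thousand times more cadmium than calcium. Before classifying the subunit, she should bathe the cytoplasmic side of those patches in 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES (pH 7.2, no chelators), still at +60 mV. On seeing a reversible current, she should describe D734R as impaired in calcium activation and choose another construct as her dead pore.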